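Dear colleague,

A biosensor user would assume that protein leaching off a nickel sensor in a tube will also leach in a drop of the same buffer. In fact, net loss almost stops in the drop, probably because the freed protein remains nearby and attaches again.

Chemists who coat graphite from flowing diazonium and iodide meet a similar surprise. Too slow a flow thins the coating, probably because the byproduct iodine stays long enough to consume the radicals that form it. In both cases, what isn't carried away seems to change the outcome, which brings me to your plan.

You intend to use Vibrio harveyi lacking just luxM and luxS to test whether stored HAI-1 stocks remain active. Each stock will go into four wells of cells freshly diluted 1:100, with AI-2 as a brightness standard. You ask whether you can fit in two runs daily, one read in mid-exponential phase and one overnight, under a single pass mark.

Your wells confine products as the drop does, and overnight incubation resembles slow flow. The product is the cells' remaining signal, CAI-1, which probably helps HAI-1 late. Good stocks could therefore pass overnight and fail by day.

Please don't share a pass mark. Early on, sound HAI-1 can give only 0.1% of AI-2's light. Labs disagree about this, so first try fresh D-HAI-1 on both schedules. For daytime runs, add 0.1 µM of each stock to 0.1–0.25 µM AI-2, where active material can roughly double the light, and judge it against fresh HAI-1 on the same plate.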